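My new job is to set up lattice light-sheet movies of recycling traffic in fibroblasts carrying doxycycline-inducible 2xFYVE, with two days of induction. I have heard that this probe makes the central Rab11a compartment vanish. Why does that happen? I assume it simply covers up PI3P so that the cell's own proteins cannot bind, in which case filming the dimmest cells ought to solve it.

I should validate the induction by imaging the compartment before booking any movies. In Balb 3T3 cells, two days of probe disperses Rab11a and leaves transferrin in enlarged endosomes, although release is normal. Dimmer cells also lose central transferrin receptor, so my shortcut is unsafe.

How much of my explanation is solid? PI3P binding is required, since non-binding probes leave the compartment alone. Selective Vps34 inhibitors disperse it without any probe, which fits masking, although wortmannin and LY294002 do not disperse it. Masking is my best bet, but a crowded coat of probe might deform the membrane, and that would need binding too. I can't deduce a safe dose from either idea.

I'll induce as planned, load labelled transferrin for 45 minutes, stain Rab11a and use the confocal. I'll score central clusters of both in a few dozen expressing cells, the dimmest included, against non-expressing neighbours, tag alone and double C215S. If clusters are depleted, I'll cut the doxycycline or induction time and look again. I'll film the probe only where it matches those controls, and failing that I'll follow transferrin in probe-free cells.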